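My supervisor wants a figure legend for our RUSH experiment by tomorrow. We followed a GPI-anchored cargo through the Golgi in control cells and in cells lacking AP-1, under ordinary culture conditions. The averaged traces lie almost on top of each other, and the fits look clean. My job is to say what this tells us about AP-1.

Writing "AP-1 is dispensable" would mistake normal emptying for normal sorting. Cargo can escape these knockouts in microtubule-dependent tubules that apparently do not sort it. For now, I can claim only preserved bulk exit speed. I need both lines measured with and without 10 µM nocodazole, present from four hours before release, with controls still exporting. If the knockout-to-control ratio of exit time constants increases under nocodazole, a bypass is likely. I will also co-release VSVG with microtubules intact, because shared tubules would suggest that sorting has failed.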